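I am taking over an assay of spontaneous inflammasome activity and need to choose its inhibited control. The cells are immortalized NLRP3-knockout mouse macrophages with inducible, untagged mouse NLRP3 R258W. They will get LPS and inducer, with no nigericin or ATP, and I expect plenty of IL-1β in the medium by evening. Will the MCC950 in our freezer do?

Signaling without a trigger makes me pause, because some constructs that behave this way resist MCC950. Those are clustering fusions, such as mouse NLRP3-YFP joined to PACT or TDP43. With one of them I would expect little or no inhibition even at 10 µM, and I would reach for oridonin or CY-09.

My construct has no clustering tag, though. Its activity comes from R258W, and MCC950 suppresses that mutant when it is added before induction. The absence of a trigger is no reason in itself to change drugs.

I do need to get the timing right, since I cannot assume that a late dose will reverse activity already under way. I will add MCC950 across 0.1–10 µM, with matched vehicle wells, 30 minutes before LPS and inducer. About 11 hours later I will collect the medium, measure IL-1β by ELISA and express each dose as 100 × treated/vehicle. I am going ahead with MCC950 as the inhibited control.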